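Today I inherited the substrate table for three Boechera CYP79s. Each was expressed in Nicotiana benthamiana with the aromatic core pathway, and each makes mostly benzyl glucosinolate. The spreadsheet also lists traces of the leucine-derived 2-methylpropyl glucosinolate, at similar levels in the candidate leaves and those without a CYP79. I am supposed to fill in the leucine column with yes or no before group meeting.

My instinct is to subtract and write no. But host background can disappear when an active CYP79 is present, so those traces might belong entirely to the candidates. For now I will write "unresolved".

I need another infiltration at matched strain doses, adding CYP79A2, which uses phenylalanine rather than leucine. Suppression is sparsely documented, and this will show whether it happens in our plants. If the trace drops with CYP79A2, subtraction is unsafe. My table will show unsubtracted amounts next to both controls and the detection limits, labelled as applying to the aromatic pathway.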